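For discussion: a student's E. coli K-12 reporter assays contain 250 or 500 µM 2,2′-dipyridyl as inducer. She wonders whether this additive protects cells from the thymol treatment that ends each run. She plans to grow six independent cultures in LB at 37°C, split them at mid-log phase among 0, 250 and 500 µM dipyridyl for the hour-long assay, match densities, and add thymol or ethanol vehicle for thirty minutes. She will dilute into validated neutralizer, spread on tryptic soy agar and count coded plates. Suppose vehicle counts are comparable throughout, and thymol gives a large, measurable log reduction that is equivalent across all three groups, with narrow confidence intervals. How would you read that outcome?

Protection is a reasonable thing to suspect, because dipyridyl chelates intracellular iron, which can limit oxidative damage, and it may also slow growth. The question is whether some other difference between the groups could have hidden a benefit.

Slower growth could leave fewer cells in the dipyridyl tubes, changing the thymol available per cell, but she matches densities before the challenge. Toxicity from dipyridyl or ethanol could distort the baseline, but comparable vehicle counts argue against that. Continued killing after sampling could erase a difference, which the validated neutralizer addresses. An overwhelming dose could push every group to the detection limit, yet her survivors are countable and the intervals narrow, so this is positive evidence of similar killing.

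A subtler possibility is that injured cells die on the agar, after dipyridyl has been diluted away and iron is available again. A chelator present throughout recovery might then give a different answer. That would matter if she were claiming that iron-dependent damage plays no part in thymol killing. Her question, though, is whether the inducer already in her assay leaves more recoverable survivors, and adding it to the plates would test an exposure her runs do not involve. Likewise, any physiological changes from the hour of iron restriction are part of the treatment she wants to assess, so they need no separate control.

I would read the outcome as it stands and go ahead as planned. At 250 or 500 µM for an hour, dipyridyl is unlikely to give this strain any meaningful protection against her thirty-minute thymol treatment in LB, as measured by colony recovery on tryptic soy agar. I am fairly confident of that practical conclusion, with the intervals setting the limit on how much protection could have gone unnoticed.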